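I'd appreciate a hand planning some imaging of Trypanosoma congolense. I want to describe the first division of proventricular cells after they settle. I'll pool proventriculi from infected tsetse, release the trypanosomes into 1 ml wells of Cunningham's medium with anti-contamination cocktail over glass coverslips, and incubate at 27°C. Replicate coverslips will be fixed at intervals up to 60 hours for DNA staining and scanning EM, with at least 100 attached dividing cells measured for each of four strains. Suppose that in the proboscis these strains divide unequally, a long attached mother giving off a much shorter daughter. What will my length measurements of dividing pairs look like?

You would expect two distinct lengths within each pair: a long mother attached to the glass by its flagellum, and a much shorter daughter.

Could glass and culture medium produce a different kind of division from that in the fly? They would have to reset where the cell builds its new flagellum and places its cleavage furrow. These cells come straight from the proventriculus, already primed for the next stage, and you are watching their first division, with no time for culture selection. T. congolense also attaches readily to artificial surfaces and can continue its development there, and Cunningham's medium at 27°C suits tsetse stages. Culture may shift the timing or the proportion that settle, but is unlikely to make a strongly unequal division equal.

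So the asymmetry should hold in all four strains. Plotting daughter against mother length will put the points well below the line of equality, with ratios clearly under one. The difference will be easiest to measure in late pairs with two nuclei, two kinetoplasts and an advanced furrow.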